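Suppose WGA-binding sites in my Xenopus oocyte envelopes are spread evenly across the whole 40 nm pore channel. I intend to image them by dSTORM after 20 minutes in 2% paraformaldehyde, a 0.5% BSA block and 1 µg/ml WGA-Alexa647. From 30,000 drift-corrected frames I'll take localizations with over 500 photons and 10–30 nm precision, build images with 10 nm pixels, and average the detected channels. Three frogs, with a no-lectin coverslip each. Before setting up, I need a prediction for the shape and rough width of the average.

Let's draw the channel face-on as a uniformly filled disc, 40 nm across, and ask whether our handling changes that picture.

Could the labelling favour the rim? Paraformaldehyde crosslinks the nucleoporin mesh, but it reacts mainly with amines and leaves the GlcNAc sugars available. BSA is essentially unglycosylated, so it shouldn't compete for the lectin. WGA can crosslink its targets, but they are already fixed, and at roughly 5 nm across it can approach from the channel's open face. To produce a ring, we would need to exclude label from most of the centre, and nothing here suggests such strong selectivity. The lectin and dye mainly add a few nanometres of positional uncertainty.

Could reconstruction decide the shape instead? Our disc has a standard deviation of 10 nm along each axis. Combining that with a typical localization error of 20 nm gives about 22 nm, or roughly 53 nm full width at half maximum. The 10 nm pixels add very little, and the photon cutoff has no reason to favour the rim. This blur could certainly hide a hole, since even a thin ring of 20 nm radius loses its central dip once the error exceeds about 14 nm. But with evenly spread sites we have no hole to hide. Individual pores may look patchy, and centring and averaging many of them will smooth that out.

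We should therefore predict a round, filled spot, brightest at the centre and roughly 50 nm wide at half maximum. It would be nearer 40 nm if the best localizations dominate, and around 70 nm if the poorest do, while the no-lectin coverslips should be nearly empty. Seeing that spot would agree with even filling, although at this precision it would not prove it.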